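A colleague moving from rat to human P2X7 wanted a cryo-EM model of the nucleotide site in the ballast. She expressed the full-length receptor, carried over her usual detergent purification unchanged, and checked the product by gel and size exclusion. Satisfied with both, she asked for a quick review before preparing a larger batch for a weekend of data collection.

Change the extraction before scaling up. The rat recipe supplies 8 mM cholesteryl hemisuccinate (CHS), but the human receptor needs roughly double that. Use 17 mM CHS with 40 mM dodecyl maltoside. Otherwise she risks a convincing map of the extracellular and membrane regions with little or no cytoplasmic density, including the ballast she wants to model. Her gel and column trace cannot rule this out. Since 17 mM is a working value with no established optimum, she should confirm by early 3D classification that the particles show cytoplasmic domains.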